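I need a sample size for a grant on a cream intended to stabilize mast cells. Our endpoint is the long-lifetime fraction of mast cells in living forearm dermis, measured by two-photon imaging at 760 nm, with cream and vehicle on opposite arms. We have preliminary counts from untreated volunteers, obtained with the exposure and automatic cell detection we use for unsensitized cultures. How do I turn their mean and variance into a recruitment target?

Check those counts before calculating anything from them. In skin, long-lifetime cells lose the brightness advantage they have in your cultures and become 2.5 to 3 times dimmer than short-lifetime cells. Your baseline is therefore probably low. A cell that shifted to a long lifetime could also vanish from the count, distorting the treatment effect. Recruiting more people would not remove that bias.

Bring back a few volunteers and measure both groups at the same depths and safe power, since the ratio has not been established across instruments. Include faint granular cells lying between collagen bundles. Divide the photons your fit requires by the long-lifetime cells' binned count, and multiply your present exposure by the result. Reset automatic detection to retain those cells. Repeat with more exposure and a lower threshold until their fraction stops climbing.

Then image both arms and estimate the standard deviation s of the between-arm differences. For a target difference d, 80% power and two-sided 5% significance, start with about 8s²/d² participants, adding some for small samples and dropout.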